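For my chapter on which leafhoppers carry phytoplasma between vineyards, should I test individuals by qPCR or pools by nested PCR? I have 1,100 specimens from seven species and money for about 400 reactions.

I'd use pools, but screen them by qPCR and then test individuals from the positive ones. Testing only individuals would leave about two thirds of your specimens unexamined, while nested PCR costs two reactions per pool and is more prone to carryover contamination.

Extract insects individually, using CTAB if money is tight, and combine equal aliquots in fives by species, vineyard and date. That takes about 220 reactions, or a few more with incomplete pools. Allow 40 for controls and repeats, 100 for resolving positive pools and 40 for typing. Use a universal phytoplasma probe assay, or a specific one if you already know that the problem is flavescence dorée or bois noir, ideally multiplexed with an insect internal control. Check first that a weak positive survives fivefold dilution in negative extract.

Run about 30 pools across the species before committing. At 2% prevalence, roughly 10% of pools will be positive, which you can just about afford to resolve. At 10% prevalence, about 40% will be, so skip most retesting and estimate prevalence from the pools with PooledInfRate or binGroup2. Individual qPCR is better for species with only a few dozen specimens, or for a subsample of one whose pools are nearly all positive. If you can't afford 1,100 extractions, pool the insects themselves.

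Nested PCR is the better screen if you lack a dependable qPCR setup, in which case pools of ten would take about 220 reactions. Otherwise, save it for sequencing selected positives alongside infected vines, using map for flavescence dorée or tuf and stamp for bois noir, since 16S varies too little to link vineyards.

In the chapter, call positive species carriers or candidate vectors. Leafhoppers can ingest phytoplasma without passing it on, and only transmission trials settle that.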